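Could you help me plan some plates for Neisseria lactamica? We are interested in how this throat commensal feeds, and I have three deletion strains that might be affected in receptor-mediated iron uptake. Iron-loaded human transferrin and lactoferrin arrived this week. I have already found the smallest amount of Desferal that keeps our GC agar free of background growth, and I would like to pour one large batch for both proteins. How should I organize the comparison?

The usual choice is that single minimal dose, but it may let cells grow on a protein spot without using its receptor. An essential gene could then pass as dispensable. Transferrin is the greater worry because it holds iron less tightly than lactoferrin, although leakage is an inferred explanation.

1. Before pouring the batch, obtain tbpA and lbpA null strains in your background.
2. Prepare a Desferal series extending upward from your present dose. Thresholds from other species or media will not necessarily transfer.
3. Spread 100 µl of each null and the parent, in log phase at OD600 0.05. Apply 5 µl drops of protein at 50 mg/ml, plus buffer and non-host transferrin.
4. For each protein separately, identify the doses where the matching null fails and the parent flourishes. Let these decide what you pour.
5. Assay your deletions at both extremes of each window, always beside the null.

If a deletion grows where the null cannot, or suffers on both proteins, suspect an indirect effect and follow up with double mutants and complementation.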